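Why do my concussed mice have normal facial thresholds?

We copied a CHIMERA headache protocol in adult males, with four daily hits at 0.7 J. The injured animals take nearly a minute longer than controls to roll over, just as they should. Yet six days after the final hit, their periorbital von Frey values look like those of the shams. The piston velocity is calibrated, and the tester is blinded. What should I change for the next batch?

Most people would turn up the energy or replace the filaments, but check your contact point first. Hits over bregma can produce allodynia while identical hits about 5 mm forward leave thresholds near sham. Either delays righting, so your recovery times cannot tell you which you delivered.

Ink the piston, inspect the mark, and reposition the head until contact is over bregma. Then run shams, your old position and a bregma positive control, keeping 0.7 J. The evidence on placement is thin, and this tests it on your own rig.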